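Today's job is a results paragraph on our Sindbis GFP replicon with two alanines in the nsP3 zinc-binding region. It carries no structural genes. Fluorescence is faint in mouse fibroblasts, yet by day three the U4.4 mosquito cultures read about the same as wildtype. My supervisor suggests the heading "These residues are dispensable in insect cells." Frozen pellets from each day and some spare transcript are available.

That heading is a claim about the genome inside the U4.4 cells, and I only know what went in. A rare revertant can outgrow a crippled replicon by day three without leaving its cell, and its GFP would look identical. How commonly this happens is unknown, but the pellets can answer for our construct.

I'll extract RNA, treat it with DNase, and amplify across both codons by RT-PCR, with a control lacking reverse transcriptase. Then I'll sequence the spare transcript and every fluorescent sample. For each changed base, wildtype peak height over total peak height gives the approximate wildtype share, though Sanger may miss anything under 10 to 20 percent. Replicon RNA must clearly exceed a polymerase-dead control, or I may just be reading input.

If that share climbs, the residues matter in insects as well. I'll report reversion, drop the fluorescence as a fitness measure, and repeat from a newly verified clone to check for contamination. The heading survives only if the whole replicon sequence is stable and early kinetics match wildtype.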